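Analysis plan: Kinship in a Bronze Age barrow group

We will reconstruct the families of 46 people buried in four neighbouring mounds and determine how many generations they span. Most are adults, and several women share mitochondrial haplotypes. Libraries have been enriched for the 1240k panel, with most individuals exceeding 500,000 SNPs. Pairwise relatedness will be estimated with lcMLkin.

Because inflated k0 (the unshared genome fraction) can place well-covered parent–offspring pairs among siblings, every first-degree pair will undergo two checks before generations are assigned.

Individuals above 500,000 SNPs will be imputed separately with GLIMPSE. Their ancIBD segments over 12 cM should span nearly all autosomes for parent–offspring pairs, versus a fragmented three quarters for siblings.

Windowed pseudo-haploid mismatch rates, divided by the unrelated mean, should remain near 0.75 for parent–offspring pairs, with additional long stretches at 0.5 and 1 for siblings.

Concordant checks will override k0. Discordant or sparse results will remain unresolved.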